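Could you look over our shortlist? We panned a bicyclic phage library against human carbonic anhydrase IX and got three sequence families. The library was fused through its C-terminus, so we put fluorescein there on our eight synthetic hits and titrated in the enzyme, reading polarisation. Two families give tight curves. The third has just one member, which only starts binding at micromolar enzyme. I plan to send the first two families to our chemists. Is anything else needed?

Keep the lone hit until you have measured it without fluorescein. Carrying phage does not prove that an end can carry dye, and displaying several copies may have hidden an attachment penalty. A label can cost a hundredfold or more in affinity. Evidence on how often is thin, so check your own compounds.

1. Order all eight unlabelled and, if affordable, N-terminally labelled with a short spacer.
2. Titrate enzyme into about 1 nM of each conjugate. Fit the bound fraction as f = [S − √(S² − 4RL)]/(2L), where R is total enzyme, L is total conjugate and S = R + L + Kd. Disagreement between ends well beyond replicate scatter suggests interference.
3. Measure the unlabelled set by surface plasmon resonance. Competition against a tracer also works with a full equilibrium fit, but your singleton might bind elsewhere and fail to displace another family's tracer.
4. Send the chemists the best unlabelled binders, and keep a tracer whose Kd is within a few-fold of its unlabelled parent's.

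If the singleton is still weak without dye, let it go.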